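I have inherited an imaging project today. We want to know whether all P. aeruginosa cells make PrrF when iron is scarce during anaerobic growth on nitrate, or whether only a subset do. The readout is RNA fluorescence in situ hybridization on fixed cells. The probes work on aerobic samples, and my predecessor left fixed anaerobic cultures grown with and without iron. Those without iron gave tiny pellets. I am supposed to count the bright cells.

Before counting responders, I need a culture that responds. Tiny pellets do not establish that. On nitrate without oxygen, iron omission nearly stops division while leaving PrrF near baseline, and a microscope will inherit that problem just as qPCR would. I could mistake a field of dim cells for evidence that responders are rare.

The likely reason, still unproven, is that nitrate respiration demands too much iron for deprived cells to mount a response. Stripping out more is unlikely to help. I will grow fresh cultures with iron present and restrict access using the Fe(II)-binding protein calprotectin.

First, I will prepare one defined medium containing 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, 0.1 µM copper, and 0.1 µM nickel, plus the 1 mM calcium needed for tight binding. The protein goes into 20 mM Tris, 100 mM NaCl, pH 8.0, and its heterodimer molarity is A280/18,450 in a 1 cm cuvette.

Next, I will dilute a metal-replete starter to OD600 0.05 in stoppered, acid-washed glass vials purged of oxygen. They will receive 0, 10, or 20 µM calprotectin in equal buffer volumes and spend about 8 hours at 37°C.

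Findings elsewhere are inconsistent, so I will split each harvest between immediate fixation, plating, and RT-qPCR. I want the smallest dose giving higher PrrF with viable counts still increasing, supported by feoB and phuR induction. Higher nirS than in an aerobic sample will confirm anaerobiosis. Pyoverdine fluorescence and total iron would be unreliable checks.

Only then will I score cells against the buffer control, using identical exposures. I will also track znuA and mntH2, and note in the figure legend that the treatment binds zinc, manganese, and nickel too.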